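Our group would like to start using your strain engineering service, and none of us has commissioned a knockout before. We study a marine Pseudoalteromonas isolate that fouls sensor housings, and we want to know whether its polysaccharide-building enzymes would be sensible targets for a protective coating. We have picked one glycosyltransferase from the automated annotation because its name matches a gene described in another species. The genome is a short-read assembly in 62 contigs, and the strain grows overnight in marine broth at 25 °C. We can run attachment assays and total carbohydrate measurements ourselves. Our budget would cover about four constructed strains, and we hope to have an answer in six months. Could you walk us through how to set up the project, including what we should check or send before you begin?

I would hold off on that glycosyltransferase, because a matching name is weak evidence of function. Spend the first month choosing targets and checking that your isolate accepts DNA, which is the main risk to six months.

Please send the assembly, raw reads, candidate locus tag, source paper, growth details and any collection permits, then arrange shipment of a pure culture, keeping frozen stocks yourselves. Add long-read sequencing, since polysaccharide clusters often break across contigs, and search by protein similarity for extra copies of each candidate. Antibiotic sensitivities should be tested on marine agar, where salts can weaken selection, followed by a trial conjugation from E. coli.

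I would budget for two unmarked deletions and a complemented strain for each. Good candidates are the initiating sugar transferase of the best exopolysaccharide cluster and a synthase from a second, such as cellulose if present. If your first choice has two copies, build both single deletions, the double and one complemented strain instead. Avoid lipopolysaccharide core genes, whose loss has broad effects. Allow months two to four for construction and the remainder for testing.

Meanwhile, establish your attachment assay on the housing material in seawater, with growth controls. Wash or dialyse carbohydrate samples, since medium components interfere. If gene transfer fails, matrix-degrading enzymes offer a cruder test.

A large attachment defect that complementation reverses would justify a target. Lower carbohydrate with normal attachment would not rule out the enzyme family, because a copy making little of the total might control attachment. That may not apply to your isolate, so check attachment in every mutant, even those with normal carbohydrate. Finally, a coating must deliver an inhibitor into cells and face many species, so try mixed natural seawater communities before investing in one.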